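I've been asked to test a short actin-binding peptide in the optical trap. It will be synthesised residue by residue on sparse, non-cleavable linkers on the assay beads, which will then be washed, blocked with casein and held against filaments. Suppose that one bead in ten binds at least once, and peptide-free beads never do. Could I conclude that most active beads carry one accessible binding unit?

Sparse binders on a blocked support make me think of adsorption. When beads are bathed in a protein, some can cling through weak contacts instead of coupling. That is probably why certain beads bind once and never again: load removes the molecule, and the active count ends up inflated.

But that route needs finished binder in solution. My peptide grows from its covalent anchor and is never released, so the beads never meet a free copy.

I'll score binding beads as usual. Assuming random occupancy, the mean is −ln(0.9), about 0.105, and I can expect roughly 95% of active beads to carry one accessible unit.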